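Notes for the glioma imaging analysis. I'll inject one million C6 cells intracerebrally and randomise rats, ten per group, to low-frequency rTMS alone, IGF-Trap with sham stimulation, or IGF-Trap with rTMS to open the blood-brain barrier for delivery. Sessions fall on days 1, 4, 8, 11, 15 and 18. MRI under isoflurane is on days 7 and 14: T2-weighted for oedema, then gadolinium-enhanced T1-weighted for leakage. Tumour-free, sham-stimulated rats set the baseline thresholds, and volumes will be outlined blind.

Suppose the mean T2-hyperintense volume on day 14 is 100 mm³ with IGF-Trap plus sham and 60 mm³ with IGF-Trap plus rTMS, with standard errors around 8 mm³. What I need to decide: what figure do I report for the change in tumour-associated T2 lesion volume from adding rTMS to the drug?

The relevant comparison is between the two IGF-Trap arms, which differ only in real versus sham stimulation. The difference is 60 − 100 = −40 mm³. Its standard error is √(8² + 8²), or about 11.3 mm³, giving a 95% margin of roughly 24 mm³ with 18 degrees of freedom.

Could repeated rTMS itself cause enough oedema or leakage to distort this? The tumour-free rats receive only sham stimulation, so they wouldn't reveal it. However, low-frequency rTMS is unlikely to injure tissue, and the barrier opening is transient, on a scale of minutes to hours. Each scan comes three days after the preceding session, leaving ample time for recovery. Any lasting oedema would also add T2 signal in the stimulated arm, making the reduction look smaller, so it could not have created this difference. I have no reason to adjust the figure.

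Both arms share the injection injury, imaging anaesthesia and thresholds, and the outlining is blind. T2 hyperintensity includes tumour and its surrounding oedema, which is the endpoint I want.

I'll report that adding rTMS to IGF-Trap **reduced mean tumour-associated T2 lesion volume on day 14 by 40 mm³, or 40%**, with an approximate 95% confidence interval of 16–64 mm³ for the reduction.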